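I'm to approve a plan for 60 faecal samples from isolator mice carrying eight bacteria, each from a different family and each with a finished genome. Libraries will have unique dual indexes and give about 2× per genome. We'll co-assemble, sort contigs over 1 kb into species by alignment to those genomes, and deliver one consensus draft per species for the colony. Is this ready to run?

Index hopping is the obvious worry with so many libraries, but unique dual indexes let us discard hopped reads.

What makes me pause is a budget sliced very thinly before contigs are grouped. Small counts are mostly chance, and a method that treats them as smooth measurements can find groups in the noise. CONCOCT, for instance, clusters logged coverages after adding pseudocounts, and near zero it can split or mix genomes. Labs differ on how much this hurts, so I'd test it if we were binning that way.

But that failure requires coverage profiles to decide where contigs go. Ours will be placed by sequence, against known genomes that are easy to tell apart. The assembler sees about 120× in total, and a contig aligns the same way whether its reads came from six libraries or sixty.

I'll approve all 60 samples as planned, with our usual completeness check on the drafts.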